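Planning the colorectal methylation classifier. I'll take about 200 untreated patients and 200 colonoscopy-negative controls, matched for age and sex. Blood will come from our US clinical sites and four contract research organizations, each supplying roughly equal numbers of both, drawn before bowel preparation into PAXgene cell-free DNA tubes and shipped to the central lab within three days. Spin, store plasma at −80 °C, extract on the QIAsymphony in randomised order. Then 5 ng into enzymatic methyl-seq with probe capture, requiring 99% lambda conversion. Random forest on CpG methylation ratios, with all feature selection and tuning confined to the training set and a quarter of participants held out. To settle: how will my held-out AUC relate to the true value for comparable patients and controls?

I'll follow the sample and ask whether anything treats cases differently from controls. Bowel preparation could alter circulating DNA, but both groups are drawn beforehand. The PAXgene additive stabilises blood cells without crosslinking DNA, and three days is within its intended range. Some leukocyte leakage could dilute tumour DNA, and sites may differ in mixing or shipping temperature. To inflate the AUC, though, those differences would have to track diagnosis. Each source supplies both groups about equally, so recognising a site gains the forest almost nothing. Freezing is shared and extraction is randomised, so I expect these steps to add only modest noise.

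Next I consider the chemistry. Incomplete conversion mimics methylation, but the lambda threshold limits it to about 1%, and capture bias applies to both groups through the same probes. Keeping the randomised order through library preparation and sequencing preserves that balance. Five nanograms is only about 1,500 haploid genomes, which limits detection of low tumour fractions, but that is a real property of the assay and will apply equally to future samples.

With selection and tuning confined to training, I expect the held-out AUC to be an approximately unbiased estimate of this model's true AUC in comparable patients and controls. It could fall on either side through sampling error. With about 50 participants per group held out, my rough 95% margin is ±0.06 at an AUC of 0.90, or ±0.09 at 0.80.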